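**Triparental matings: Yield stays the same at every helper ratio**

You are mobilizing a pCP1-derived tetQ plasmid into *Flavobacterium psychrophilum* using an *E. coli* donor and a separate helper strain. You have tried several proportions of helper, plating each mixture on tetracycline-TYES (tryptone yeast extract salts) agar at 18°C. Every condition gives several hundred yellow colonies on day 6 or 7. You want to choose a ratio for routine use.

**Likely cause:** Recipients without the plasmid can survive this selection and form hundreds of colonies in just that period. Your counts may contain no transconjugants, so they cannot rank the ratios. Stronger counterselection against *E. coli* will leave this background untouched.

**Test:** Set up the three-strain mixture again, alongside one in which the donor has no shuttle plasmid. Keep the helper, cell densities, plate lot and incubation identical. If both produce similar numbers, repair the selection before adjusting the mating.

**Remedy:** Exchange only the tetQ coding region for the gentamicin marker aac(6′)-aph(2″), and use TYES with 10 µg/mL gentamicin. Look daily. Expect real colonies at 3–4 days, and pick them while the control shows none. Restreak them next to the parent and verify them by plasmid extraction. Then compare ratios using:

Transconjugants per recipient = (colonies × fraction confirmed) / (fraction plated × total viable recipients).

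**If tetQ must stay:** Titrate tetracycline against the control mixture at your working density for the whole incubation.

**Limits:** Experience with this remedy is confined to one strain on one medium, so keep the control when you adopt it.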